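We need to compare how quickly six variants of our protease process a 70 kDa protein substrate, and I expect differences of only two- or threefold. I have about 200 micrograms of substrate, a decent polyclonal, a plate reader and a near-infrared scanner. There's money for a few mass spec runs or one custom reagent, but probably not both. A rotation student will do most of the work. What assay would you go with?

I would run time courses on the real substrate, stain the gels with Coomassie and quantify them in your scanner's 700 nm channel. Coomassie fluoresces well there, so you get enough sensitivity and precision for twofold differences without transfer variability. It is easy to teach, and shows whether the variants make the same products.

Start with 40 µL reactions containing 0.5 µM substrate, which is 1.4 µg each. Take six 6 µL samples, about 200 ng per lane, at 0, 2, 5, 10, 20 and 40 minutes. Six variants on three separate days use about 25 µg, leaving plenty for pilots. First try wild type at 1, 10 and 50 nM, aiming for a half-life near ten minutes. Quench with a suitable inhibitor and hot SDS buffer, because some proteases briefly speed up as the substrate unfolds.

Use colloidal Coomassie, check linearity with a substrate dilution series, and include wild type and a no-enzyme control each day. Fit the loss of intact substrate to an exponential and divide the rate constant by enzyme concentration. This approximates kcat/Km if substrate is well below Km, which you can check by confirming that halving the substrate leaves the half-life unchanged.

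Your biggest risk is the amount of active enzyme, since preparations can easily differ twofold. Titrate the active sites if a suitable tight-binding or covalent inhibitor exists. Otherwise, purify the variants in parallel, quantify them on one gel, and confirm interesting differences with a second preparation.

I would spend the money on mass spec to confirm the cleavage site for wild type and any variant with an unusual pattern. A custom quenched fluorescent peptide is the better buy if you expect to screen dozens more variants, but it can miss effects on binding outside the active site. Keep the polyclonal for a near-infrared Western in case the protease overlaps your bands or you need much lower substrate concentrations. In that case, follow the intact band against its own time zero rather than as a share of lane signal, because an antibody can detect fragments and intact protein with very different efficiencies.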